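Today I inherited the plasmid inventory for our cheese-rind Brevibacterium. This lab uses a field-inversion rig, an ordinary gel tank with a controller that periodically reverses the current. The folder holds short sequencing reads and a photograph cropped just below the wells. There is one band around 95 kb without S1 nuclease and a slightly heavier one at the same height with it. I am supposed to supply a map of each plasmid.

Field inversion can leave large circles in the well too. If one is near 95 kb, S1 would drop it onto the band already there, so I can only claim at least one plasmid, possibly linear. The heavier band is a hint, but loading and copy number also affect brightness.

I'll assemble the reads and follow up every unjoined contig, particularly those with replication genes. Candidate circles get outward PCR and junction sequencing. I mustn't dismiss overlap because two contigs differ in length, since linear plasmids can assemble short.

Above all, I need a fresh gel blotted with its wells intact, and a probe for each replicon that doesn't cross-hybridize. If one lights up the band in both lanes while another goes from well to band after S1, I have two maps to draw.

Can I draw the first as a line? Not yet, because labs disagree about whether untreated circles stay put. I'll choose an enzyme that cuts once, well inside the contig. Two shorter fragments would mean linear, and one full-length fragment would mean circular. My probe may show just one of the shorter pair.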